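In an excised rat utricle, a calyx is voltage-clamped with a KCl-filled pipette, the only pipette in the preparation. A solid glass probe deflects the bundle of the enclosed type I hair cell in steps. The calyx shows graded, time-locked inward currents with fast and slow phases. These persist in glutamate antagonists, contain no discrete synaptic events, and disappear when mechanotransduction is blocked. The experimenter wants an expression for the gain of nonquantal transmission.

Start from the source of the current. A deflection x opens transduction channels and depolarizes the hair cell. Over a small range, ΔV = a·x, where a is the receptor potential per unit displacement. Depolarization increases K+ current into the cleft, changing its potential and K+ concentration. The calyx responds with ΔI = b·ΔV, where b describes synaptic transfer. Substitution gives ΔI = ab·x.

A second source can enter when the hair cell is driven through a K+-filled pipette. If that seal fails, positive commands eject K+ onto the calyx and imitate both phases, so such experiments need proof of presynaptic membrane capacitance and voltage-gated currents. Here the stimulus comes from solid glass. There is no presynaptic pipette to eject anything, so that term is zero and the ordinary reading as transmission stands.

The gain is therefore ab = ΔI/x. Average the repeats at each displacement, subtract the prestimulus baseline, and measure current in fixed early and late windows. Fit each against displacement over the linear range, and report the slopes in pA/µm.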